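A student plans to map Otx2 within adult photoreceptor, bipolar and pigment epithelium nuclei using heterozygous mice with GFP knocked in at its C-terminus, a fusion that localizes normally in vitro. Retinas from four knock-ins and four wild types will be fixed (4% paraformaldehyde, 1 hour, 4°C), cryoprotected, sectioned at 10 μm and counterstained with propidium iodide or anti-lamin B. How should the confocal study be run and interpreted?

If this study reached a wrong conclusion with clean controls, where would it have slipped? Wild types reveal autofluorescence, but cannot show whether tagged Otx2 sits where native Otx2 does. GFP could conceivably disturb a photoreceptor-specific interaction missing in vitro. To change your map, though, it would have to override the targeting supplied by the homeodomain and its partners. With endogenous expression and normal localization in vitro, that is unlikely. Otx2 antibody staining of the wild-type sections would be a cheap confirmation.

The likelier slip is in interpretation. Adult mouse rods have inverted nuclei, with a large central mass of heterochromatin and a thin outer shell of euchromatin. A transcription factor occupying active chromatin should therefore form a ring. That shell is close to the optical resolution limit, so apparent overlap with lamin B could easily be mistaken for lamina binding or mislocalization.

Propidium iodide also binds RNA, which would blur the chromatin comparison, but RNase treatment readily solves that.

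I would go ahead with the planned fixation, keeping the pigment epithelium attached. Use a high-aperture oil objective, a pinhole near one Airy unit and sequential channels, with a far-red secondary for lamin B. Match settings between genotypes and avoid saturation. Take stacks, but measure radial profiles in single planes through nuclear centres, scoring rods and cones separately. Judge the pigment epithelium against its own wild-type background, since it autofluoresces and melanin attenuates light.

Expect peripheral GFP around a propidium-bright core in rods, and broader nucleoplasmic signal, sparing dense heterochromatin, in bipolar and pigment epithelium cells. Read this as Otx2's real distribution, consistent with its following euchromatin in each cell type. The ring alone would not demonstrate attachment to the lamina.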